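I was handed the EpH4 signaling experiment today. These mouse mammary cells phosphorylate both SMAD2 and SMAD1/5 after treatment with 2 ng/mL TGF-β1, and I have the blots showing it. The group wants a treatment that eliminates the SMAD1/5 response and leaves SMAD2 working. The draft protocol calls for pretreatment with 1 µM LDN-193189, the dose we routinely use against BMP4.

The dose was borrowed from BMP4 experiments, but my ligand is TGF-β, so I should expect a fainter band that does not disappear. Inhibited ACVR1 may still hold SMAD1/5 where TGFBR1 can phosphorylate it, although that explanation is unproven. Since this phosphorylation is more sensitive to TGFBR1 inhibition than SMAD2's is, I will keep the LDN-193189 and add 0.125–0.25 µM SB-431542.

First I need to locate the peak, probably near one hour, so that natural decay does not fool me. Then I will run unstimulated cells beside TGF-β with vehicle, either drug, both drugs, or 10 µM SB-431542, which should silence both arms. BMP4 with and without LDN-193189 will test my stock.

For each normalized phosphoprotein signal, I will calculate (inhibited − unstimulated) / (TGF-β alone − unstimulated). I want the lowest SB-431542 dose that brings the combination to zero for SMAD1/5 while leaving SMAD2 near one. ID1 and ID3 induction should collapse. If JUNB induction drops too, I will reduce the SB-431542.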